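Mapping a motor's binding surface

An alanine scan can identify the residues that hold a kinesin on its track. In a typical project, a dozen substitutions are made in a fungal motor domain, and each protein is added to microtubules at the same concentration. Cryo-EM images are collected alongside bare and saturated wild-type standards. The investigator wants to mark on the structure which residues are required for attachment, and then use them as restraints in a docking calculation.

The customary shortcut labels a residue essential whenever its substitution weakens the 80 Å layer line, but that line also fades when heads remain attached and lose their fixed pose. Residues that merely steady the head would then enter the docking as required contacts.

Establish coverage before assigning restraints. For each mutant, build a real-space average without selecting for decoration, and collapse it along the filament axis. Scale profiles to the tubulin wall within matched defocus and protofilament classes. Integrate the exterior density, M, widely enough to include blurred heads, and compute C = (M − M_bare)/(M_saturated − M_bare).

Treat a residue as a candidate for attachment only when C falls clearly below the range of saturated replicates. Where density persists despite a weak line, annotate the residue as affecting order.

The score remains a proposal and can overlook highly mobile heads. Before docking, confirm both kinds of assignment by co-sedimentation in the same nucleotide and buffer, using a spin without microtubules to reveal protein that pellets by itself.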